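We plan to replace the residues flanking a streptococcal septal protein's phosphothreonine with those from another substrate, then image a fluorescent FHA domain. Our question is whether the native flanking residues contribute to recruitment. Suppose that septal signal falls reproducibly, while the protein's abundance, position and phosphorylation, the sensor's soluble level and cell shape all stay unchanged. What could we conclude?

Best answer: You could conclude that they contribute, although this resembles a risky kind of experiment, in which a short motif is taken to speak for a whole protein. Partners can also be chosen through distant surfaces or sheer supply. That is probably why an FHA sensor can stay with its old target after a motif swap and ignore the new one.

Those influences would mislead you if you claimed that the motif alone selects the target. You ask only whether it contributes. A second contact might well hold some sensor in place, but it wouldn't undo the finding that changing those residues reduces recruitment.

Run the comparison as planned, imaging both strains with identical settings. If the signal falls as you describe, report that the native flanking residues support recruitment.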